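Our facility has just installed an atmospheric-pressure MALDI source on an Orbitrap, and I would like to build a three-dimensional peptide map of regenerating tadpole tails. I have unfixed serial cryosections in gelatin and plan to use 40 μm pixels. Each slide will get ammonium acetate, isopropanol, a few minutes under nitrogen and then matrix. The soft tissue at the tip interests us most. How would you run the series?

Test a replacement for the nitrogen step before risking the series. Evaporating solvent pulls on pore walls and can split a soft regenerate, leaving slices that will not align. A desiccator produces the same capillary forces. Your new source cannot help, because the damage precedes acquisition.

Use a critical point dryer, which removes fluid without a receding liquid surface.

1. Move slides straight from the final rinse into enough isopropanol to cover them in the chamber. Any drying on the way defeats the purpose.
2. Introduce dry liquid CO₂ gradually, then flush for 4 min, or longer if alcohol remains.
3. Exceed both 1200 psi and 31 °C for 4 min.
4. Release pressure slowly to 550 psi, keeping everything warm so no liquid reforms, then vent and add matrix.

Expect less cracking, though some tip tissue may still go missing. The evidence is only visual and comes from flatworms, so first alternate sections of a spare tail between nitrogen and CO₂. Choose according to intact anatomy, peptide signal and how little signal spreads into the gelatin.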